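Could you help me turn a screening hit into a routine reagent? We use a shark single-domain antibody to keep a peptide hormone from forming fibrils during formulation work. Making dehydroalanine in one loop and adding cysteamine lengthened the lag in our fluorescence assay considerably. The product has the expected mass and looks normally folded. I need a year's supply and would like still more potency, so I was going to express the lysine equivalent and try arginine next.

Plan to make that supply chemically, and expect the lysine protein to lose the extra protection. It may not even equal your starting antibody. Passing through dehydroalanine flattens the alpha carbon, and the thiol adduct emerges as two epimers, D and L. Expression gives you only L. Your gain might depend on the D epimer or on a small loop change that a folding measurement misses. Neither cause is established and the evidence is limited, so test your own case.

Start with the comparison that matters most. On one plate, run serial dilutions of the original antibody, the adduct, the lysine mutant and that mutant after identical chemical handling. This last sample tells you whether handling itself helps.

Next, move the adduct to neighboring sites to see whether any nearby positive charge will do. Put the original antibody through the reactions too, and verify by unchanged mass that its disulfides have not reacted.

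Then compare mechanisms. Fit unseeded traces for k₊kₙ and k₊k₂, the elongation rate constant multiplied by those for primary and secondary nucleation, respectively. Measure elongation separately with roughly 30% preformed seeds. Change to plain expression only if mechanism and dose response both agree with the adduct's.

For supply, express the cysteine precursor, reduce it and desalt it. In a pilot, treat 75–100 μM protein with 500 equivalents of 2,5-dibromohexanediamide at pH 8 and 37°C for five hours. Follow with 500–1,000 equivalents of thiol, allowing about an hour for an exposed site. Track both reactions by LC-MS, and repeat the fibril assay whenever you scale up, since a correct mass says nothing about the D/L ratio.

For more potency, try closely related thiols such as dimethylated cysteamine and check thermal stability alongside activity. Encoded arginine carries the same uncertainty as lysine.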